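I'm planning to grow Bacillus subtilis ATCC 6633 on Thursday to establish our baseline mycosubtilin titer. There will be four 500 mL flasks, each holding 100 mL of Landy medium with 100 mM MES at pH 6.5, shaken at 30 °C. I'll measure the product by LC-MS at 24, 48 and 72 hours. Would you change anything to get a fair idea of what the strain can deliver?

Yes, change the buffer. Your recipe can be expected to give a baseline about sixfold lower than the same flasks with MOPS. MES has the more suitable pKa, but the reagent suppresses mycosubtilin production in this strain even under constant pH. MOPS will let the pH wander slightly further, a bit less than one unit, while giving far more product.

For your 400 mL of medium, use 8.36 g of MOPS free acid to reach 100 mM. Omit the MES, adjust to pH 6.5, and keep your sampling schedule.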